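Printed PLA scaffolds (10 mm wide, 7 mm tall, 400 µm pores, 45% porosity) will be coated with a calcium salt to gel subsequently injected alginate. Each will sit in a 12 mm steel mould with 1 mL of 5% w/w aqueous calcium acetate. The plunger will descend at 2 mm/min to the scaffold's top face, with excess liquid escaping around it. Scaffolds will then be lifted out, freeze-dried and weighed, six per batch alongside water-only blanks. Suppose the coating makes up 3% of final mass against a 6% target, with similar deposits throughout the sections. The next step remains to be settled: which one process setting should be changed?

The setting to change depends on what limits the deposited mass. Each scaffold, taken as a cylinder, occupies about 0.55 mL, comprising 0.25 mL of pores and 0.30 mL of PLA weighing roughly 375 mg. Filling those pores once with 5% calcium acetate introduces about 13 mg of salt, which remains when the water sublimes. That is about 3.3% of final mass, so the supposed 3% is close to the most that a single filling can deliver.

Poor penetration would favour a slower plunger, but the even deposits and the agreement with this estimate indicate that the pores are already nearly full. Since liquid escapes around the plunger, a different speed would generate little pressure anyway. More solution would not help either, because 1 mL already submerges the scaffold and is four times its pore volume. Longer contact offers little, as PLA has few sites that bind calcium.

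Drainage during lifting could break the relation between pore volume and retained salt, but capillary forces in 400 µm pores should hold most of a 7 mm column, and perfect retention would add only a few tenths of a percentage point. The weighing is also unlikely to mislead. Water-only blanks account for changes in the polymer, and residual water of hydration would alter the salt mass by roughly a tenth, far short of the twofold gap.

Concentration remains, and loading should follow it almost proportionally. A 6% coating requires about 24 mg of salt per scaffold, just over twice the present deposit. A 10% solution supplies approximately that amount at the same retention, lies well below the solubility limit of roughly 25% by weight, and remains fluid enough to enter the pores. The solid salt would occupy well under a tenth of the pore volume, leaving room for alginate.

The calcium acetate concentration will therefore be raised from 5% to 10% w/w, with all other settings unchanged. A coating close to 6% of final mass is very likely.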